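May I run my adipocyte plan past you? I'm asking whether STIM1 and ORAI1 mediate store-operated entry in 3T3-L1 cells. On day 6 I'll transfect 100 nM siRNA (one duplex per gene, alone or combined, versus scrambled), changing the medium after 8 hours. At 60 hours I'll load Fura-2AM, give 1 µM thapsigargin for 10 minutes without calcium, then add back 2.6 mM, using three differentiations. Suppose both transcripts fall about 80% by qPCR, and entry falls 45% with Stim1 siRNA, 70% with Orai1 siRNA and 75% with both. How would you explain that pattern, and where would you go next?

I picture an adipocyte taking up siRNA on day 6. It is already differentiated, so knockdown is unlikely to reduce entry by blocking adipogenesis. Over 60 hours its message falls, but existing protein disappears more slowly. An 80% transcript loss could therefore leave considerable STIM1 or ORAI1, enough to affect which knockdown looks stronger.

After dye loading, the cell loses external calcium and thapsigargin stops its ER pumps. Calcium leaks from the stores and is exported, while the remaining STIM1 gathers at ORAI1. Is the cell still fit to respond after that wait? Ten calcium-free minutes are normally well tolerated, and thapsigargin keeps the stores empty, so at add-back it is in the state you want.

With such a strong stimulus, residual STIM1 may open a good share of the channels, whereas losing ORAI1 removes the pores themselves. Independent fractional effects would leave 0.55 × 0.30, or about 17% of entry, against your 25%. That gap is small, and I wouldn't build a mechanism on it.

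I would read this as both proteins mediating much of the store-operated entry, consistent with one pathway in which ORAI1 becomes limiting after knockdown. The remaining quarter could simply reflect residual protein or poorly transfected cells. Next I would blot both proteins, confirm with second duplexes or siRNA-resistant rescue, and check that the thapsigargin release transients are similar. Then I would apply an ORAI inhibitor to the residual entry, pursuing STIM2 or other channels if substantial entry survives thorough protein depletion.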